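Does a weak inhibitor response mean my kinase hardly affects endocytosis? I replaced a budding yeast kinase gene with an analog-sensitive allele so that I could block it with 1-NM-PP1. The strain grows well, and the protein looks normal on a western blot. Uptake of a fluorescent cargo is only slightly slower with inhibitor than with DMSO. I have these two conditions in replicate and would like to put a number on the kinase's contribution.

Calling the contribution small could dismiss a kinase that matters a great deal. The gatekeeper mutation that admits the inhibitor can itself reduce activity, so your DMSO cells may already take up cargo slowly. You would then be measuring only the loss of what was left. Normal abundance and growth cannot exclude this, so the essential measurement is uptake in wild type.

1. Make a rescue strain by integrating the wild-type gene, with its own promoter and terminator, into your mutant. Start with about 1 kb of each flank.

2. Measure uptake in the parent, mutant and rescue strain side by side, with DMSO and with inhibitor, using independent cultures. If the kinase is essential, choose a dose that inhibits it while largely sparing growth.

3. Let W be the parent's rate in DMSO, U the mutant's rate in DMSO and R the inhibited mutant's rate. Report the baseline effect U/W, the inhibitor effect R/U and their product R/W, the total effect. If the compound affects the parent, first divide R by the parent's treated-to-untreated ratio.

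4. Read U/W first. If its confidence interval rules out any meaningful departure from 1, your original comparison is adequate for uptake. If it is low and the wild-type copy restores uptake, the kinase matters even with R/U near 1. If rescue fails, consider a second mutation, an effect of the construct or a faulty rescue copy.

5. Repeat with an independently made mutant. Heat or cell wall stress without inhibitor may also uncover a weakness.

Your allele may prove fine, but only the measurement will tell you. Even R/W can understate what complete loss would do. Until you have W, say only that the inhibitor changes uptake in this strain by R/U.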